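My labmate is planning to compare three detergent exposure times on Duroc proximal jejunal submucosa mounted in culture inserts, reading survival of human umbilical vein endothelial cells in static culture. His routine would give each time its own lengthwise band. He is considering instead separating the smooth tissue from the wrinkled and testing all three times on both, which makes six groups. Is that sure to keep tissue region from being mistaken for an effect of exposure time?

Yes, provided he randomizes the pieces and compares times within each region. A difference between regions cannot account for a difference between pieces from the same one. That holds even though nobody knows why the regions differ.

His routine layout offers no such protection. These cells can survive far better on smooth submucosa than on wrinkled, even when both pass the DNA limit and look alike in sections and collagen images. An inferior exposure time could win just by receiving the smooth band, and cutting more pigs the same way would reproduce the error.

He should strip the serosa, cut lengthwise where the two textures meet, and allot pieces to the three times by random draw within each pig and region. He should read survival after a week, because an early ranking may not last. The best time need not be the same for both regions, so each needs its own comparison, paired by pig. He should adopt the six groups and redo any earlier comparison that gave each treatment its own side.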